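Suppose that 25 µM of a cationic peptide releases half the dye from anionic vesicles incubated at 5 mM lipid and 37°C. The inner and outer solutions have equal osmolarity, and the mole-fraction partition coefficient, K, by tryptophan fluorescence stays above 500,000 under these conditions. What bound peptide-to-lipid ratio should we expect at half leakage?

Osmotic stress might be the first concern, but the solutions are balanced.

More interesting is that a membrane loading is being read from an effective dose. Such readings can mislead when the effect is used to decide how material divides between two phases. Leakage fits can give K severalfold above the spectroscopic value, possibly because efflux involves more than binding. In dilute lipid this inflates the bound share, and free peptide must be measured spectrally.

Here, however, the lipid concentration that binds half the peptide, 55.3 M divided by K, is at most 0.11 mM. At 5 mM, about 98% or more is bound, and a higher K would change almost nothing. Simply divide total peptide by lipid: expect 0.005, or one peptide per 200 lipids.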